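It is tempting to call a bacterial CRISPR defence dead when phage form plaques freely. Yet a weakened defence can fail that test and still reject incoming plasmids. The repeated infections that build a plaque probably conceal partial protection.

The tagging enzyme UltraID invites a similar mistake. A short biotin pulse that labels nearby proteins in cell lines can yield nothing in primary T cells, possibly because their own enzymes compete for biotin. A higher dose for longer works. The mechanisms differ, but each test demands more than a weak system delivers.

**Exercise**

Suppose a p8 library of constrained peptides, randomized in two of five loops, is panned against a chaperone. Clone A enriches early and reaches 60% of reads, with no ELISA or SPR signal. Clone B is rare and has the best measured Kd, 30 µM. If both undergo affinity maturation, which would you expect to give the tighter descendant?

**Solution**

The comparison rests on assays working near their limits, so a blank cannot separate weak from inactive. ELISA and SPR correspond to the plaque test and the short pulse. Panning, with many peptide copies and repeated rounds, is probably the more forgiving test. Answering "B, because A doesn't bind" therefore overreads the negatives.

These data cannot name the winner. It is a separate fact about maturation that starting affinity need not predict room for improvement. A can be the better parent, although it could also be a growth artifact.

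Carry both forward, and test whether peptide B competes with phage A. Mutate each non-cysteine position of A with NNK, pan the pool for two rounds, and compare sequences before and after. A binder should show recovery and preferences that change when target is omitted. If so, randomize its three untouched loops in separate p8 libraries, then move about ten improved clones to p3.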